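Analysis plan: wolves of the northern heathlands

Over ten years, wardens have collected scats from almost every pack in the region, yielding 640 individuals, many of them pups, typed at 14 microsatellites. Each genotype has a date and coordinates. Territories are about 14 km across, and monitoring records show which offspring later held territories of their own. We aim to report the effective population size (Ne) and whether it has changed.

We will analyse two five-year periods, each about one generation. Pairs simulated from our allele frequencies will set a relatedness threshold for first-degree kin. We will drop one member of each such pair only when they lie within 14 km, then run COLONY's full-likelihood sibship method with the appropriate mating system, keeping sample size of the same order as Ne.

The distance is deliberately held to territory scale. Removing more siblings should in theory raise Ne, but in nearly complete wolf samples, thinning out to 25 km can lower it by a third or more. Because the evidence is limited and the cause untested, we will also run 10 and 25 km, with random subsamples of matching size, and report every estimate and sample size.

We will favour the distance that tracks demographic Ne = (kN − 1)/(k − 1 + V/k) in both periods. N counts territorial adults, and k and V are the mean and variance of territory-establishing offspring over completed lives. Pack number will provide a rough second check. Periods will be compared only at the same distance.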